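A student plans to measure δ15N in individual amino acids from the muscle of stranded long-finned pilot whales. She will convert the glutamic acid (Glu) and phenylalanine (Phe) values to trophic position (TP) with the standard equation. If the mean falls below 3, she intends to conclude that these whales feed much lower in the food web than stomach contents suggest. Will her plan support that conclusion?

**1. Would a low value establish a low diet?**

No. In Norwegian killer whale skin, TP = 1 + (Glu − Phe − 3.4)/7.6 gives about 2, roughly two levels short. She must rule out the same error in pilot whale muscle.

**2. What should she add?**

She should measure proline (Pro) and calculate TP = 1 + (Pro − Phe − 3.1)/4.5, which gives plausible values in that skin. Results differ between labs, and this formula can misrank species and, in killer whale teeth, diet groups. She should therefore test both equations on muscle from known-diet animals in her population, ideally two contrasting groups. Their expected TP is one plus the diet-weighted mean TP of their prey.

**3. How should she act on the test?**

If TP misses modest diet differences, she should first try clustering multi-amino-acid profiles, also checked against known diets, as threonine is not a dependable fallback. She should drop the proline formula if it reverses the groups, and treat it as a relative index if only their order is right. If level and order both match, she should base her conclusion on it, comparing only within that population and tissue.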